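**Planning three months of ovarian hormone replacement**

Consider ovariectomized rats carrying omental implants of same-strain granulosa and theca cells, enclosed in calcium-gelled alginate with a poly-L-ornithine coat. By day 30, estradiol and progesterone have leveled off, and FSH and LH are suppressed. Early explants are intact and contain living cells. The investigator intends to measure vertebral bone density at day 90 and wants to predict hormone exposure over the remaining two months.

Extending the first month's plateau may overestimate exposure. Estradiol can start falling around day 40-60 and keep falling, although it stays above untreated levels. Meanwhile, progesterone can hold steady, gonadotropins can remain suppressed, and capsules can stay intact with viable cells and little fibrosis. Routine checks can therefore all miss the loss.

1. Above all, measure estradiol itself weekly through day 90, alongside the other hormones. Keep that frequency during days 60-90, when differences should be clearest.
2. In the next cohort, consider gelling with strontium chloride, keeping an otherwise identical calcium group. Strontium may prevent both visible calcification and the decline. Choose its concentration by piloting integrity, viability and secretion.
3. Include ovary-intact rats and ovariectomized rats given empty capsules. Match the empty capsules' crosslinker, because strontium itself affects bone.
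4. Calculate the retained fraction, R = (T90 − C90)/(T30 − C30), where T and C are mean estradiol concentrations in treated and empty-capsule rats on those days. A value near one indicates stable output. Also compare within-animal slopes after day 40 between crosslinkers.
5. Examine early and late explants for mineral, preferably with von Kossa staining.
6. If estradiol alone falls, suspect the gel before luteinization. Deposits and decline confined to the calcium group implicate the gel. If both groups decline or progesterone rises, investigate cell loss, oxygen supply and luteinization.

Laboratories obtain different results with calcium, for unknown reasons. Uncoated beads injected under the skin in hyaluronic acid can sustain estradiol for 12 weeks, so strontium is not always needed, and your own time course must decide. Support for the remedy is limited, and calcification remains unproven as the cause, with gel stiffness another possibility. Retest before extending these expectations beyond 90 days or to other sites, other cell types or immunologically mismatched grafts.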